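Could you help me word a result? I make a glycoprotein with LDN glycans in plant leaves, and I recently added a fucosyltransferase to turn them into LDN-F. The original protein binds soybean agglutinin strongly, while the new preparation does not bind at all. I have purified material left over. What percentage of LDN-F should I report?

Give no percentage yet. Binding disappears when fucose masks GalNAc, but also when GalNAc is absent. Hybrid pufferfish FucT9a yields limited LDN-F and substantial fucosylated terminal GlcNAc, whereas schistosome FucTD and FucTE yield mostly LDN-F. All three suppress binding.

Release the glycans with PNGase A and take mass spectra before and after combined β-N-acetylglucosaminidase and β-N-acetylhexosaminidase digestion. Both fucosylated products survive, but the one missing GalNAc is 203 Da lighter. Report each separately as an approximate share of total glycan intensity after digestion.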